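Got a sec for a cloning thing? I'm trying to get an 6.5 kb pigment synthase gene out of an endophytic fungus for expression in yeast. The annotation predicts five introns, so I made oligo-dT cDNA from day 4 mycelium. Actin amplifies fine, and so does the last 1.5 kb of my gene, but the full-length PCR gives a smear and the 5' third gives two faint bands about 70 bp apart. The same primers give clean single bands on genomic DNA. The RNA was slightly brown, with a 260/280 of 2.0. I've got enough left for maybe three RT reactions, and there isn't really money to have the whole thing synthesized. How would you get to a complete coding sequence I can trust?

I'd amplify the exons from genomic DNA and save the RNA for checking junctions. Your RT probably rarely reaches the 5' end, and 70 bp fits one retained fungal intron, though an alternative splice site is possible.

Reamplify and sequence both faint bands first, looking for a continuous reading frame that matches homologs.

Column-clean and DNase-treat the RNA, since brown pigment can inhibit RT. Run one reaction with random hexamers plus gene-specific primers, annealing at room temperature and extending with a thermostable RT at 50 to 55 °C. Sequence short amplicons across every junction.

Then join the confirmed exons by yeast recombination with 40 bp overlaps, or use overlapping 1.5 to 2 kb cDNA pieces if they amplify well. Check the start codon against homologs and sequence the whole plasmid.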